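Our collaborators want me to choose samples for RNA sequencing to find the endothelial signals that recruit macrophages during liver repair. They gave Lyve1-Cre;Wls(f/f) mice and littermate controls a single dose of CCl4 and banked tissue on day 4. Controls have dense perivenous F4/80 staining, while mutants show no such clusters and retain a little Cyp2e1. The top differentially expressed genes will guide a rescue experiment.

Wls was already gone when these mice were dosed. Such mutants can escape detectable injury despite residual Cyp2e1, so macrophages may have had nothing to clear. Sequencing could simply contrast injured with uninjured liver. Evidence for this protection is limited, and other zonation mutants still sustain damage, so I will check necrosis and any early serum first. To find recruitment signals, I will request Cdh5-CreERT2;Wls(f/f) mice given CCl4 before tamoxifen, with Cre-only and no-CCl4 controls, and sequence only after confirming comparable day 2 ALT/AST and histological injury.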